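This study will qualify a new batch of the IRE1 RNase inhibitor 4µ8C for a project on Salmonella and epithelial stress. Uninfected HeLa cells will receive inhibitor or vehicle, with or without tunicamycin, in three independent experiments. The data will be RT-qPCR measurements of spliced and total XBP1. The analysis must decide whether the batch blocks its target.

Spliced XBP1 appears when IRE1 cuts the transcript and the ligase RTCB rejoins it. Tunicamycin drives this process by stressing the endoplasmic reticulum, and 4µ8C blocks the cut.

Splicing can give a misleading picture during Salmonella infection of epithelial cells, where it can remain at baseline while phosphorylated IRE1 signals to JNK. Laboratories disagree on that finding, so the later infection work will need its own check. The present cultures contain no bacteria, and the activity under test is RNA cleavage. Splicing is therefore the appropriate endpoint, and no phosphorylation blots are required.

Cells will receive 50 µM 4µ8C for 1 hour, followed by 25 µM during 6 hours of tunicamycin at 2 µg/ml. We will divide spliced by total XBP1 for each sample and compare conditions within each experiment. A run will count only if tunicamycin without inhibitor clearly increases that ratio over untreated cells. We will accept the batch if it consistently suppresses the increase.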